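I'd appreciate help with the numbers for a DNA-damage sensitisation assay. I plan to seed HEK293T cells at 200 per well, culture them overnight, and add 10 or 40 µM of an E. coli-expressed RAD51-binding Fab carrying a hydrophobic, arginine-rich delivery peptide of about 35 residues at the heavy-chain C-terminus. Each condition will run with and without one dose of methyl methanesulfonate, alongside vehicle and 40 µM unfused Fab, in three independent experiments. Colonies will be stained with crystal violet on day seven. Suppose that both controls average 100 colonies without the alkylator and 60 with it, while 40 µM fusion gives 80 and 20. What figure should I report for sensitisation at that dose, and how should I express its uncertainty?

Let's give each arm its own baseline. With the alkylator, the controls retain 60/100, or 0.60, and the fusion retains 20/80, or 0.25. Independent toxicities would predict 48 colonies, and we see 20.

Does the fusion's own toxicity really cancel? It does if it removes the same fraction with and without alkylator. Our unfused Fab lacks the peptide, so membrane stress from that peptide could contribute to the interaction. With only 20% loss alone and an alkylator that already enters cells freely, increased uptake is unlikely to explain the whole effect. We would need a non-binding Fab with the same peptide to assign it specifically to RAD51, but the measured sensitisation stands either way.

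Could the peptide block binding? It sits beyond the constant domain, at the opposite end from the binding loops, so substantial obstruction is unlikely and would not alter our arithmetic.

We should report 2.4-fold sensitisation (0.60/0.25) at 40 µM and this alkylator dose, equivalent to 58% fewer colonies than expected, alongside 80% survival with fusion alone. For uncertainty, we calculate that ratio within each experiment against unfused Fab, take natural logs, and back-transform the mean ± 4.30 × SD/√3. That gives a geometric mean and 95% confidence interval, which the averages alone cannot supply. As a rough guide, with one well per condition, Poisson noise gives a log SD near 0.30 and an interval of about 1.1 to 5, so several wells per condition would be worthwhile.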